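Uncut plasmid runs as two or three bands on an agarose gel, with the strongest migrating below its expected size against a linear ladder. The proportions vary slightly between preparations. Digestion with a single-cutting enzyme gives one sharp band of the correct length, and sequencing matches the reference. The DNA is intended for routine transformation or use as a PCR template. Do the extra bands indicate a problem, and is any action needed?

No, this is the normal appearance of uncut plasmid, and the DNA is ready to use. One sharp band of the correct length after a single cut, together with matching sequence, shows that the bands are different physical forms of the same plasmid.

- The strong, fast band is supercoiled DNA, which is compact and so runs ahead of linear DNA of the same length.
- A slower band is usually open circular DNA, in which a nick in one strand has released the supercoiling.
- A third band may be a supercoiled dimer, which also runs slowly, or a little linear plasmid, which runs at the true size.

The proportions shift with culture age, lysis, handling and storage, so small differences between preparations are expected. A linear ladder only sizes linear DNA, which makes the digested lane the one to trust.

For transformation, 1 to 10 ng is plenty for ordinary chemically competent cells, and plating a tenth or less of the recovery helps to give separate colonies. For PCR, use about 0.1 to 1 ng per 50 µL reaction. If the product will be cloned, treat it with DpnI for 30 to 60 minutes at 37 °C so that leftover template does not give background colonies.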